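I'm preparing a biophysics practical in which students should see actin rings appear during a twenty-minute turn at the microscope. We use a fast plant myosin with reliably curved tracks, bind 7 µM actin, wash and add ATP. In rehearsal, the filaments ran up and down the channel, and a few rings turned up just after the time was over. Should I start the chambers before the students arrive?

Try diluting the actin to about 2.4 µM first. Your surface is probably overcrowded, which seems to keep filaments following the original flow when they would otherwise curl into rings. A head start would still leave some students with only streams.

Keep your wash, and adjust the dilution until labelled filaments per µm², divided by the fraction labelled, comes to about 15. Rings should then emerge within a few minutes and settle by about ten. That figure may shift with your motor and filament length, so rehearse once more before class.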